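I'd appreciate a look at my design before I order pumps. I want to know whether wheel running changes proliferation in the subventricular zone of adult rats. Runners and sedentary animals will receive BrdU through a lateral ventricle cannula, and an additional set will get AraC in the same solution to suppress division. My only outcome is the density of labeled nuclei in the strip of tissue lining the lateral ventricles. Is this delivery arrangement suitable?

Yes, it is. Ventricular delivery causes trouble in rats when the target lies laterally: BrdU labels few or no cells out there, and AraC leaves medial amygdala counts about unchanged. All of your counting is in tissue bordering the ventricles, where both drugs work. What happens farther out cannot affect your answer, so you have no need for systemic injections or a lateral knockdown pilot.

Assign rats to groups at random, and keep the cannula position, BrdU concentration, flow rate and infusion period the same for all of them. Define the width of the counting strip in advance, sample matched levels, and have the slides coded before anyone scores them. Check cannula placement when you section the brains.

Calculate one density per rat and compare runners with sedentary animals. Within each activity condition, express the effect of AraC as 1 − (mean AraC count ÷ mean vehicle count), using equal sampled areas. Report the findings as applying to the ventricular lining. Go ahead and order the pumps for co-infusion.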